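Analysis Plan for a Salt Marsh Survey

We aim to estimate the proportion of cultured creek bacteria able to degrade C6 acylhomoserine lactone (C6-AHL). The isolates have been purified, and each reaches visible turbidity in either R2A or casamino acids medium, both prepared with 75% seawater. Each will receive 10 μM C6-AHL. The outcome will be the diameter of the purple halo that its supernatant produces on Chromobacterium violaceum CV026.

We will incubate the AHL with pelleted cells resuspended in phosphate-buffered saline (PBS), reserving the seawater media for growth. Those media alone can suppress the halo completely, which would classify the entire collection as degraders. Cells from 0.5 mL of culture will be freed of medium and shaken overnight at 30°C in 0.5 mL of PBS with 10 μM C6-AHL. Smaller or absent halos will count as presumptive positives only in batches whose incubated cell-free AHL control is plainly purple. All other batches will be repeated before we calculate the proportion.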